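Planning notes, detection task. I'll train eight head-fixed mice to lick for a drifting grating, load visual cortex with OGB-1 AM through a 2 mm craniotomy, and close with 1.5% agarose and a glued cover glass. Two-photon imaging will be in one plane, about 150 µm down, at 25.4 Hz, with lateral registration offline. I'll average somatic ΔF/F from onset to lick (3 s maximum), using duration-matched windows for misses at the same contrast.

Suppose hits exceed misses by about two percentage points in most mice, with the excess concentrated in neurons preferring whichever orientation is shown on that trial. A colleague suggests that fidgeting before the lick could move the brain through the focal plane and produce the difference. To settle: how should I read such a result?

Axial movement deserves consideration because lateral registration cannot correct it, and hits are more likely than misses to contain preparatory movement. OGB-1 has substantial resting fluorescence, so a shift of a few micrometres could change an individual soma's brightness by a few percent, even under agarose and glass. Ending the window at the lick does not exclude earlier fidgeting.

However, displacement acts according to a cell's position, brightening some somata and dimming others. Orientation preferences are largely intermingled in mouse visual cortex, and the neurons carrying the excess change with the grating shown. Movement has no way of selecting the appropriate cells on each trial. It could scale all fluorescence, affecting active cells slightly more, but that effect is small. If preferred cells respond by roughly 10 to 20%, a 2% brightness gain would add 2.2 to 2.4 points in those cells and 2 points in silent ones. That would be a nearly uniform offset, unlike the supposed result.

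A separate possibility is that arousal or movement preparation really increases visual gain. This could readily produce a selective excess of this size, since multiplying tuned responses benefits the preferred cells most. It would still be a neural difference between hits and misses, but it limits what can be claimed about cause.

The result should be read as a real enhancement of stimulus-selective activity on detected trials, with focal movement an unlikely explanation. The clearest presentation is the hit-minus-miss difference for the same neurons on preferred and orthogonal trials, at matched contrast and duration, with preferences assigned from independent trials. That comparison removes any shared movement offset. It supports an association between stronger cortical responses and detection, without establishing that those responses cause the decision.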